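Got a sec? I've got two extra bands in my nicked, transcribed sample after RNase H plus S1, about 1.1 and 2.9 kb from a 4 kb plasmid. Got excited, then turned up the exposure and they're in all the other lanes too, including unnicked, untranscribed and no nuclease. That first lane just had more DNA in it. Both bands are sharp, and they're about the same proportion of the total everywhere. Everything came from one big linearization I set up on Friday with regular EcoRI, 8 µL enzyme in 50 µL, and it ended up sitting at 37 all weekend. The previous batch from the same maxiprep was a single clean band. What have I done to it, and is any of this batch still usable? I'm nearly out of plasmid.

That's almost certainly EcoRI star activity. Assuming a 50% glycerol stock, you had 8% glycerol, lots of enzyme and a whole weekend. The bands add up to 4 kb, which fits cutting at one favored near-match site.

The batch is probably usable for pilots, but star activity can also leave nicks in the full-length DNA, which could promote R-loops and give S1 extra targets.

- Retransform a nanogram of uncut plasmid today so you can make another maxiprep and a glycerol stock.
- Gel-purify the 4 kb band from the remaining digest, using blue light and expecting to lose up to half.
- Run about 200 ng on an alkaline agarose gel beside the previous batch or a small fresh digest. If it's an equally clean 4 kb band, go ahead and use it. Extra bands or smearing mean hidden nicks, so wait for new plasmid for the nicked versus unnicked comparison.

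Next time, use 5 to 10 units per µg for an hour, ideally with EcoRI-HF, keeping the enzyme below 10% of the volume. Then clean it up or heat it at 65 °C for 20 minutes. If you need to leave, let a thermocycler do the digest, inactivation and cold hold.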